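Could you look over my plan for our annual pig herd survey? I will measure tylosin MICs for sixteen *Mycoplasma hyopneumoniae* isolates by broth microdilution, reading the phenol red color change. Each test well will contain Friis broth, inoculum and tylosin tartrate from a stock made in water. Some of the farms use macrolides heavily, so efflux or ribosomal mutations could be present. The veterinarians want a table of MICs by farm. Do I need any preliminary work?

You can run this as an ordinary MIC assay. Extra care is needed when reserpine is added to test for efflux. At the customary 20 µg/mL, that addition inhibits the ATCC 25934 lineage of this species even without antibiotic, so a delayed color change could pass for greater susceptibility. Your wells contain only broth, cells and aqueous tylosin. With neither reserpine nor its solvent present, the problem cannot arise, whichever resistance mechanisms the isolates carry.

1. Prepare twofold tylosin dilutions and add your standard inoculum.
2. Include an antibiotic-free growth control for each isolate, sterile broth and your usual reference strain.
3. Seal and incubate the plates, and read each isolate when its growth control changes color.
4. Record the lowest concentration that prevents the change as the MIC.

These values will describe susceptibility without identifying a mechanism, which is all the veterinarians have asked for. Go ahead without a reserpine titration, and tabulate the MICs by farm using your normal color endpoint.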